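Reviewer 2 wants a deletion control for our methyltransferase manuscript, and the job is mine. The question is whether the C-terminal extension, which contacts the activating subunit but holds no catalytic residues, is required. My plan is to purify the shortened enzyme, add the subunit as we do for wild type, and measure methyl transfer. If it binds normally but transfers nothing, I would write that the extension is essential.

That sentence needs another experiment. Wild type only validates mixing for wild type, and a bound enzyme needn't be a working one. ExoS shows the danger: its tailless catalytic domain binds 14-3-3β, is inactive when mixed with it, and is active when co-expressed with it.

To learn whether ours does likewise, I'll co-express and co-purify the pair, then compare it with the mixed preparation at matched strain, induction, enzyme concentration and partner excess, alongside a co-expressed dead mutant. If only the co-expressed truncation works, "essential" stays out of our reply.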